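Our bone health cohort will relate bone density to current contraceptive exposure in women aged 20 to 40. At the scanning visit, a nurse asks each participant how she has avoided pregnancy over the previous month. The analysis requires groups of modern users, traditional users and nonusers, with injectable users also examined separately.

Before assigning exposure, nurses will describe each method not volunteered and ask every participant about it. Relying on first answers could place many modern users among the nonusers, as prompting can sometimes double injectable and implant reports. We will retain both answers and tabulate percentage-point gains. Modern gains may rival traditional gains with every method counted, and will probably exceed them with women classified by their most effective method. Support for this is inconsistent across settings, so analysts must check early visits for these gains and review injection and insertion dates.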